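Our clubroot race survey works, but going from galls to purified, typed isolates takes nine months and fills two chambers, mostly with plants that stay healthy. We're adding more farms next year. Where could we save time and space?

I'm assuming you purify from single spores, most of which never infect. If so, I'd inoculate each pot with one intact, spore-packed host cell instead. Its thousands of spores usually establish infection and probably share one dominant genotype, so you get nearly pure isolates from far fewer plants.

Propagate each sample on susceptible canola for about five weeks at 20°C, until spores are mature but galls haven't decayed. Digest washed, chopped fresh gall in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature. Sieve out the debris and pick sharply outlined cells with a fine capillary under an inverted microscope, rejecting any with leaks or internal boundaries. Rinse each through clean drops until no loose spores remain, then vortex gently with small beads in 100 µL of water for about 12 minutes. Apply to three six-day-old susceptible seedlings in one pot, grow at 20 to 25°C in wet mix below pH 6.5, and harvest at five weeks.

Pilot this on two or three familiar samples, with 20 to 30 cells each, alongside your usual method. Include seedlings given only the last rinse. Other hosts and frozen or field galls may behave differently, so test those before skipping propagation. An occasional isolate stays mixed, so screen each with SNP markers showing both alleles in the parent, and confirm reference isolates by sequencing. One gall can hold several races, so type several isolates per gall and several galls per farm. Keep single spores for galls that digest poorly.

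Next, purify less. Type a pooled field sample from each farm first, then purify only those that give mixed reactions or break resistance. Galls from resistant differentials are your best source of rare virulent types. Pooled typing can hide races, though, so if you need frequencies, keep a randomly sampled set too.

For space, use 50 to 100 mL cells, with separate drip trays for each isolate, and discard clean plants at a fixed cutoff. Skip bulking whenever the first gall yields enough: 12 hosts with 12 plants each, given 1 mL at 10⁷ spores/mL, need about 1.5 billion spores. Finally, freeze incoming galls at −20°C and raise fresh ones for digestion as needed, so you can stagger batches through the year.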